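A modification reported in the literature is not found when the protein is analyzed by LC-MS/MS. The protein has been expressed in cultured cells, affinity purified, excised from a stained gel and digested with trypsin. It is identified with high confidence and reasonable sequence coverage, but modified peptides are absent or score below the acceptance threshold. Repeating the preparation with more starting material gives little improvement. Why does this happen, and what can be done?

Most often, only a small fraction of the protein is modified, and more material does not improve that ratio. First check whether the unmodified peptide spanning the site was detected.

- If it was, occupancy is probably low. Reproduce the published stimulus, inhibit the removing enzymes during lysis, enrich modified peptides and target them by parallel reaction monitoring.
- If it was not, the tryptic peptide is probably too short, long or hydrophobic. Try Glu-C or chymotrypsin, digesting in solution.
- In either case, search again with the modification specified and three or four missed cleavages, which costs nothing. Labile modifications may need electron transfer fragmentation.

A spiked synthetic modified peptide shows whether detection is possible. Failing that, compare wild type and a site mutant by modification-specific Western blot.

If the modification is still missing, the affinity tag may be suppressing it. Check the untagged protein, purified with its own antibody or through a tagged stable partner.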